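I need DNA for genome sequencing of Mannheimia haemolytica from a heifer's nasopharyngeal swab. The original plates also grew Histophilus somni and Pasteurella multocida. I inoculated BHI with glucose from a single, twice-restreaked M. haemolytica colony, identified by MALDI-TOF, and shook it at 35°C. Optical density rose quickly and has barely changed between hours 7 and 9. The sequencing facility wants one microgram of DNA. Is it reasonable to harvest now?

Yes, harvest now. Total growth becomes a poor guide when a whole swab goes into broth and several species grow together. There, the abundant organisms set the plateau, while a minority member such as *H. somni* may keep increasing until about 14 hours, even without added CO₂. That situation calls for species-specific curves from known-positive swabs before choosing a time.

Your inoculum was one purified, identified colony. The other species were left behind during restreaking, so the optical density curve already belongs to the organism you want. A qPCR time course would add nothing useful to this decision, and several more hours in stationary phase are unlikely to improve the yield.

Pellet the volume your extraction kit recommends for a Gram-negative culture of that density, taking care not to overload it. Streak a loopful as the usual purity check. Extract the DNA, measure it with a fluorescent assay, and confirm that its amount and integrity meet the facility's requirements. Freeze a spare pellet in case you need a second extraction.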